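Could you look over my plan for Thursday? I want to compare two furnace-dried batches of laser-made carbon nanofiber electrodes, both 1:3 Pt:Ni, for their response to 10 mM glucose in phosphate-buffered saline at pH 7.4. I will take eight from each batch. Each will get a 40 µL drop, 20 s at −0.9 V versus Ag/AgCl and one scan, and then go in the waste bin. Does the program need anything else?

Your program is fine. These electrodes lose oxidation current when they are scanned in glucose again and again, and that is when you would add a minute at −0.2 V between readings. Yours go in the bin after one scan, so there is no later measurement for such a hold to protect.

Keep the drop still, apply your pulse, and sweep at once from 0 to +0.8 V and back at the same rate for both batches. Leave out the hold, and compare the batches by the mean and spread of their oxidation currents.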